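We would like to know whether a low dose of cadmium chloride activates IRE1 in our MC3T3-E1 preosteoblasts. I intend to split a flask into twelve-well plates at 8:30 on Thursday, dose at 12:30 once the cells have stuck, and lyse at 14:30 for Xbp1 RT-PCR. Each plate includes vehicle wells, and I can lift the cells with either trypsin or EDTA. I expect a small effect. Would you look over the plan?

Seed on Wednesday morning, at least 24 hours before dosing, and keep the cells subconfluent. Passaging alone causes substantial Xbp1 splicing in MC3T3-E1 cells. It peaks around six hours after plating, exactly when you planned to lyse, and returns to baseline by 24 hours. That background could hide a small cadmium effect, and subtracting the vehicle is unreliable because the responses may not add. Choosing EDTA will not help, since the splicing tracks attachment and spreading. Keep Thursday's dosing and lysis times, and harvest the rested vehicle and cadmium wells together.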